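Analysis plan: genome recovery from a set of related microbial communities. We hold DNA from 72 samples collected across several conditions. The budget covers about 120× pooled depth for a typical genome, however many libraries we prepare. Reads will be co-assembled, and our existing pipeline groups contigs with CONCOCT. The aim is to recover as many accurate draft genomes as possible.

We will choose the sample count and binner together. Sequencing everything would leave under 2× per sample. CONCOCT fits Gaussian clusters to log coverage after adding pseudocounts, and near zero, those pseudocounts and sampling noise distort the profiles. Short contigs and rare genomes suffer most.

We will therefore provisionally sequence 15 samples from contrasting conditions at 8× each, accepting that transient organisms may be missed. Each library will be mapped separately to the co-assembly and retain its own coverage column, since pooling erases the contrasts that distinguish genomes.

Should all 72 samples prove necessary, we will bin raw read counts with a multinomial mixture, such as MetaGen, which accounts for sparse counts and benefits from additional samples.

Evidence for this trade-off is mixed and largely simulated, and newer binners may suffer less. Before ordering libraries, we will simulate a comparable community at 120× split among 5, 10, 20, 40 and 80 samples, and compare precision, recall and adjusted Rand index. Real bins will be assessed for completeness and contamination using single-copy genes.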